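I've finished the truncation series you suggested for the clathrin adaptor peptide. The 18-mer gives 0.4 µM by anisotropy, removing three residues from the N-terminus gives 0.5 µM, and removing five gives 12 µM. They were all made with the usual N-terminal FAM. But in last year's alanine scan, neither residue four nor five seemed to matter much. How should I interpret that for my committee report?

Most likely, residues four and five contribute through their backbone. Alanine substitution tests side chains, whereas deletion also removes main-chain hydrogen bonds and support for neighbouring structure, so the results are compatible. The 24-fold loss is about 1.9 kcal/mol, reasonable for such contacts or for fraying of a helix.

Two alternatives are worth mentioning:

1. Truncation moves FAM closer to the binding motif, where it could interfere. A spacer or C-terminal label should then restore binding.
2. The two side chains may compensate for each other, so that single substitutions miss their contribution. A double alanine mutant would reveal this.

The quickest check is to compete unlabelled, N-acetylated 15-mer and 13-mer against your 18-mer tracer. Acetylation avoids introducing a positive charge at the new terminus. If the gap disappears, the dye was responsible. If it persists and the double mutant binds normally, the backbone explanation is well supported. Check also that the 12 µM curve approaches a plateau, and otherwise call that value approximate.

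The report needn't wait for these experiments. You could write: "Residues one to three are dispensable, whereas deleting two more weakens binding approximately 24-fold. Since both positions tolerate alanine, this suggests a backbone or conformational contribution, although an effect of fluorophore proximity has not been excluded."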